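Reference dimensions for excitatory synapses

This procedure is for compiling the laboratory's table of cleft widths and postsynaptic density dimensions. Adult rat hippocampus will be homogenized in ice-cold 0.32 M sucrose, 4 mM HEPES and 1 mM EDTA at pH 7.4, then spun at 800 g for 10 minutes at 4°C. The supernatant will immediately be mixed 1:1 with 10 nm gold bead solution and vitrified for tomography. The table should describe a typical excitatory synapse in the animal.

Homogenization tears terminals free, leaving some with a sealed postsynaptic compartment and others with an open membrane patch. With this recipe, open clefts measure about 40 nm, roughly 30% more than intact synapses in newborn-rat cultures. Sealed terminals lie near the cultured width. Cultures differ in age and handling, so the excess over adult tissue remains unknown.

1. Label every terminal open or sealed before measuring, because a combined mean would depend on their proportions.
2. Image about fifty terminals per preparation, ideally in three preparations. Only around a fifth will be sealed, and you need about ten per class each time.
3. Use identical membrane landmarks throughout, so that the classes can be compared. If open clefts are consistently several nanometers wider, list them as a property of the isolate.
4. Do not accept spacing because the postsynaptic density looks healthy. Its clusters have similar widths even when clefts differ.
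5. Measure intact synapses too, since isolation might alter both classes.

Give each group its own row, and reserve the heading "native" for intact synapses and sealed terminals that match them.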